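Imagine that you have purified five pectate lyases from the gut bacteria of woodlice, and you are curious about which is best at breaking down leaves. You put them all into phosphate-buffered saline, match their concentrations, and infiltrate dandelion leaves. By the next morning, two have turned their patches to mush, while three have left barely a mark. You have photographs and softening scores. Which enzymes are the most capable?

You cannot tell yet, because you partly measured who likes pH 7.4. Related lyases can have optima five pH units apart, and one that macerates within hours at its optimum may do almost nothing elsewhere.

So first assay each on polygalacturonate from about pH 3.8 to 10, following absorbance at 235 nm. Dialyze each into its best buffer, leaving out phosphate, which precipitates calcium. Then infiltrate at equal protein and calcium, each next to its own dialysate to reveal buffer injury. Direct leaf evidence is slim, so keep a shared-buffer set and see whether the order changes.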